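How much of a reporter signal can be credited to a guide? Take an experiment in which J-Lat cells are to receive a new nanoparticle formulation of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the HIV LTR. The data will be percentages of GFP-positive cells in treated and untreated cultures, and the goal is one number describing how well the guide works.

Call the untreated percentage u. Treatment adds an amount g that depends on targeting and an amount b that does not, because excess MPH can activate this reporter without a targeting guide. The treated culture therefore reads t = u + b + g.

The obvious score, t − u, equals b + g and can be positive even when g is zero. Since b has no established size, it must be measured. An otherwise identical formulation carrying a scrambled MS2-loop guide, given at the same dose, reads s = u + b. It follows that g = t − s and b = s − u.

Because percentages stop at 100, a large b also leaves less room to see g. Begin, then, with little MPH, at a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. Equal masses would multiply MPH per guide by 1/0.00625, or 160.

If s exceeds u, first decrease MPH alone and remeasure both guides, since overall dilution cancels out of the ratio. Report t − s, and accept the guide when that difference is clearly positive.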